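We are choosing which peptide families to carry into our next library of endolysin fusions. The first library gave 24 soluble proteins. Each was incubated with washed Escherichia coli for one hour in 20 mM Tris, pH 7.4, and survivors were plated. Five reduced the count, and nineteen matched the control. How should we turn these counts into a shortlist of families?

Each count arises from a protein acting in a particular buffer, at a particular pH, for a particular time. Those conditions can shift killing by several logs, differently for each fusion. Your nineteen negatives could therefore include proteins that kill in HEPES or slightly more alkaline Tris.

Separating protein from conditions requires varying both. Retest all 24 in 20 mM Tris and HEPES, each at pH 7.4 and 8.0, plating at 0, 1, 3, 6 and 12 hours. Calculate log10(control CFU/treated CFU) against matched, surviving controls. Shortlist families only after comparing that whole grid.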